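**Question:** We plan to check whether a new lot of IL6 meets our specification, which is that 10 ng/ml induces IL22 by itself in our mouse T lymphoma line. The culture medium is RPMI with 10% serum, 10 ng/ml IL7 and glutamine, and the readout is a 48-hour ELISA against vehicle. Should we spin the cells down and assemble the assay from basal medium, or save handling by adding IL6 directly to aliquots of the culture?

**Best answer:** Dosing the culture directly means judging a reagent while another active substance is there to assist it. An assistant that produces no signal of its own is invisible in the blank, but can still lift a poor reagent over the pass mark.

In your culture, IL7 could provide that assistance. You might accept a weak lot, then see it fail in experiments where IL6 has to work unsupported.

Spin the cells down. IL7 at 5–10 ng/ml can synergize with just the IL6 dose you specify, while inducing little or no IL22 separately. How much it does so in your line needs measuring. Wash thoroughly, resuspend with serum and glutamine but no IL7, and prepare the IL6 in the same medium. Run 0, 1, 10 and 50 ng/ml, and duplicate the series with IL7 restored to see what it contributes.

Include a trusted IL6 lot at 50 ng/ml in both series and count live cells at harvest, so that an ailing culture doesn't condemn a good reagent. Pass the new lot only if 10 ng/ml reproducibly beats vehicle in healthy, IL7-free cells.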